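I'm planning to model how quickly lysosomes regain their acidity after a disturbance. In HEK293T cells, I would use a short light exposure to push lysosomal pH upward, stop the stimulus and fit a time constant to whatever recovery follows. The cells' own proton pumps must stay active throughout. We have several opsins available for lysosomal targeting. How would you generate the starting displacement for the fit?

Most people would reach for ChR2 to let protons escape. With V-ATPase active, however, it acidifies HEK293T lysosomes within minutes, so you would be fitting the aftermath of a pH drop.

Create the upward displacement with lysosome-targeted NpHR3.0. Coexpress this chloride pump with lysosomal pHluorin, apply 594 nm light for three minutes and image at 488 nm. Treat tag-only cells to the same exposure, and verify that the pump cells brighten relative to them, indicating higher pH. Then stop the 594 nm light, keep recording and fit the subsequent time course.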